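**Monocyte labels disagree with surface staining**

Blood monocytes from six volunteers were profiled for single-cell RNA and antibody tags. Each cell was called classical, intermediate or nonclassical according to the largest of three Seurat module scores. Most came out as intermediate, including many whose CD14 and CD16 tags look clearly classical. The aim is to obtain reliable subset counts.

**Diagnosis:** Plot all three scores within the antibody-defined groups. If one leads in every group, suspect a baseline shift. Seurat, like SCANPY's `score_genes`, draws controls from expression bins. The uppermost bin is too broad to match abundant markers, so each signature is raised or lowered by a different amount. Removing shared genes will not cure this.

**Remedy:** Replace binned scoring with Adjusted Neighborhood Scoring, here and in future subset annotation.

1. Merge the volunteers' monocytes, because separate scoring magnifies batch differences.
2. Arrange genes by mean log-normalized expression, and strike the 50 most abundant from your signatures.
3. For each signature, omit its members from that arrangement and calculate rolling averages over 100 genes.
4. Use the window closest to each marker's mean as its controls.
5. Calculate each cell's score as the average of (marker − control mean), and label by the maximum.

**If disagreement persists:** Using the antibody groups as references, compare your balanced accuracy with that of ten-fold cross-validated logistic regression on the scores. Much better regression performance points to unequal scales. Poor performance from both calls for better markers.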